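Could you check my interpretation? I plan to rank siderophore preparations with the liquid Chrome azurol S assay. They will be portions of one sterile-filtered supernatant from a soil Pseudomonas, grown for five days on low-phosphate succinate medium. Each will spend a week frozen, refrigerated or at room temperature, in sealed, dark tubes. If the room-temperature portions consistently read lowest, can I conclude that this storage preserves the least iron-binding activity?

A ranking built on a single medium makes me ask whether that medium suits some entries better than others. When strains compete, it often does. A good producer can look negative on succinate or on glucose, so both are needed, and scarce phosphate can lower output too.

For that bias to arise, the entries must differ in what they need for production. Yours all come from the same supernatant, with the cells removed before storage begins. Whatever the medium does to the yield, every tube starts with the same amount.

You can therefore attribute the difference to storage. Keep your medium, bring the portions to the same temperature, and read them against the usual blank.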